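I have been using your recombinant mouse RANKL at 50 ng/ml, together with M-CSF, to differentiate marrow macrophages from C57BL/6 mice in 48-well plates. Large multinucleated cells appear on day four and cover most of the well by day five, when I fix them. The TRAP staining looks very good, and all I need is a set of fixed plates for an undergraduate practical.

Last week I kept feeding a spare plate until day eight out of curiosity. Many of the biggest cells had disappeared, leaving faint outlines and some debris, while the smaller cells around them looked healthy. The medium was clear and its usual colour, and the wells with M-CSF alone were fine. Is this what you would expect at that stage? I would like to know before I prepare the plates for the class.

Yes, that is what I'd expect. Mouse osteoclasts on plastic usually survive only a couple of days after becoming large and multinucleated, then die even with fresh RANKL and M-CSF. The biggest tend to go first, leaving the faint outlines and debris you saw, while the smaller, less mature cells carry on.

Prepare the class plates just as you have been, keeping the same seeding density and fixing on day five. Look at them from day four, since marrow preparations can run a little ahead or behind, and fix straight away if the first outlines appear.

You can make them well in advance. Once stained, rinsed with water and air dried, they keep for months in the dark. If the students are doing the staining themselves, keep the fixed plates in PBS in the fridge and use them within a few days, as the stain depends on enzyme activity.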